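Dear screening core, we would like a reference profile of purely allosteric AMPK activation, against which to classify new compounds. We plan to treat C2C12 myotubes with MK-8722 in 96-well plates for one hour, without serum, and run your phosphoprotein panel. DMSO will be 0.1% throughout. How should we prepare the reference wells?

Your reference has to represent a single action, so its dose matters. Beyond what cells tolerate, a treatment's signature includes the harm it does. Mouse physiologists face this when they chronically remove inhibition from hypothalamic neurons: the cells can die, probably from overexcitation, and the effects of losing them may be read as altered signalling.

In your wells, the casualty would be mitochondrial function, even with normal cell counts. Energy stress would become part of the standard, so mitochondrial inhibitors might score as good matches while clean activators looked incomplete.

At high doses MK-8722 can activate AMPK indirectly through AMP, and at 10 µM it reduces respiration. Please send us a pilot plate spanning 0.1 to 10 µM, plus phenformin wells as a stress reference. We will read phospho-ACC, phospho-raptor and AMPK phospho-Thr172, flagging doses at which the last begins to rise. Your standard should be the lowest dose giving strong signals on the first two, which we expect to be 1 µM or below.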